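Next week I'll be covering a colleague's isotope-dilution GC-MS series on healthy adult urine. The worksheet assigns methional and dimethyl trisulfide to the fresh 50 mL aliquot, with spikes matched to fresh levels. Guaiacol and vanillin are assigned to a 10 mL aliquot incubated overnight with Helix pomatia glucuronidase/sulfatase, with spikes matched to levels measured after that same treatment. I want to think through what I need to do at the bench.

What matters is whether each standard suits the aliquot in which its analyte is measured. Methional and dimethyl trisulfide typically climb ten- to fifteenfold during snail enzyme treatment, so fresh-level spikes usually fail when those two are quantified in treated urine. Here I read them only from the fresh aliquot. The phenols come from the treated one, and their spikes already reflect that. Both mixtures can stay as they are.

I'll add the sulfur standards and 25 mL of dichloromethane to the fresh urine. The other aliquot gets the phenol standards and 10 mL of dichloromethane after incubation. Each is stirred for 30 minutes and goes through solvent-assisted flavor evaporation at 50 °C, and I'll re-extract the fresh aqueous distillate with dichloromethane. After drying and concentrating to 100–200 µL, I'll measure against the usual 1:5 to 5:1 calibration.

Each concentration is the calibrated ratio times the spike, divided by urine volume. I'll run the series as the worksheet stands.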